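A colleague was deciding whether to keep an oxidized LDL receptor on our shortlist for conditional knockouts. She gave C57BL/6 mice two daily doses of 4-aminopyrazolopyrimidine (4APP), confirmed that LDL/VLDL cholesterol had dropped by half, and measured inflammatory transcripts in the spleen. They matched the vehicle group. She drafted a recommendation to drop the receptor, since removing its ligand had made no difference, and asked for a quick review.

The recommendation is premature, because the ligand may still be there. In wild types, 4APP can halve LDL while the remainder becomes nearly twice as oxidized, leaving total oxidized LDL near the vehicle level. Evidence for this is limited, so she should check directly by assaying equal volumes of EDTA- and antioxidant-protected plasma with E06, an antibody to oxidized phospholipids. If the signal per mL has not fallen beyond assay and animal variation, she should compare drug with vehicle in mice lacking the oxidase Nox2. Meanwhile, the receptor stays on the shortlist.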